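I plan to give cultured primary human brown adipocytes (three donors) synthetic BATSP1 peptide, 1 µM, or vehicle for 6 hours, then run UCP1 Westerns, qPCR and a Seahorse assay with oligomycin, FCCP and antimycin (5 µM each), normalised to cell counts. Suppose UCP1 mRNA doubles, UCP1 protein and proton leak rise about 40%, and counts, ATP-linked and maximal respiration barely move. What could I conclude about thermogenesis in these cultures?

The Seahorse assay separates oxygen consumption by what it supports. Oligomycin blocks ATP synthase, so the resulting drop is ATP-linked respiration. What remains, after subtracting the antimycin-resistant background, is proton leak, whose energy is released as heat. FCCP then reveals the capacity of the respiratory chain. UCP1 provides a regulated route for leak, but damaged mitochondria also leak, so it is reasonable to ask whether the peptide is simply injuring the cells.

Your other measurements answer that. Injury sufficient to raise leak by 40% would be expected to erode ATP-linked or maximal respiration, and cell loss would show in the counts. All three are steady, and respiration is already expressed per cell. Toxicity would also be a poor explanation for doubled UCP1 mRNA with more UCP1 protein. A larger change in transcript than in protein is just what one would expect after only six hours of induction.

You could therefore conclude that 1 µM BATSP1 induces UCP1 and raises uncoupled respiration by about 40% in these human brown adipocytes, without appreciably changing respiratory capacity or ATP-linked respiration. That is good evidence of increased thermogenic activity in the cultures, as measured by oxygen consumption. Show the paired vehicle and peptide values for each of the three donors. UCP1 is the likely mediator, and a knockdown would be the next step if you want to establish how much of the extra leak it carries.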